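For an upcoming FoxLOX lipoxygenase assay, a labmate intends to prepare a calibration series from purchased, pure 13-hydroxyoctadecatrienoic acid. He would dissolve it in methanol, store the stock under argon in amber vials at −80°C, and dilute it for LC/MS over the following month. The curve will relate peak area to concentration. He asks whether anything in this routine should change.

The routine is sound. The samples that call for care with methanol are ether extracts of FoxLOX incubated with α-linolenic acid. They show conjugated triene absorption and, following methanol handling, contain two 9-methoxy-16-hydroxy isomers in equal proportion. An epoxytriene carried through extraction is the suspected precursor. Before storing one of those extracts, he would want to compare fresh material with portions kept in methanol and in dry acetonitrile.

His vial, however, will hold a single pure hydroxy fatty acid. Although it has three double bonds, only two are conjugated, and the standard contains no epoxytriene or conjugated triene diol that could give the pair. Methanol is a normal solvent for compounds of this kind, and using the curve in a FoxLOX project does not alter that.

He needs only the usual care with a standard, which means letting vials warm before opening, capping them tightly, and making fresh working dilutions that span the expected concentrations. No solvent comparison is needed, and he should make up the stock in methanol.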